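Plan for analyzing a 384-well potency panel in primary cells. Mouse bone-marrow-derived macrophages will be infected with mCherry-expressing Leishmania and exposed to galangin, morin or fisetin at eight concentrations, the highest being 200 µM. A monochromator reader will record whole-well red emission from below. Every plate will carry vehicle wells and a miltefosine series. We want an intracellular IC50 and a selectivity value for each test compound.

Potency will be based on stained amastigote counts, with fluorescence admitted only after validation. With tdTomato L. amazonensis in RAW 264.7 cells on a filter reader, these three aglycones raise background at tens of micromolar and abolish the apparent dose response. Whether that extends to primary cells, mCherry or our optics is unknown, so we will check. Red emission alone is no assurance, and neither is agreement between methods for miltefosine.

1. Alongside the plates, infect macrophages on chamber slides. Apply the full concentration series for 48 hours, retaining untreated infected controls.
2. Stain the slides with Diff-Quik. In each culture, examine 200–500 macrophages and record how many are infected and how many amastigotes they contain.
3. Derive the infection index by multiplying the percentage infected by the mean number of amastigotes per infected macrophage.
4. Express inhibition as 100 × (1 − treated index/control index), and obtain IC50 by nonlinear regression. Where half inhibition is not reached, record IC50 as greater than 200 µM.
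5. On the plates, give uninfected macrophages each concentration or vehicle, handling them exactly like infected wells. Reject fluorescence at any concentration where the compound's added signal is appreciable beside that of the parasites. Rejected readings will not be restored by washing or blank subtraction, which do not remove the background in the known system, although evidence on that point is slight.
6. Plot both readouts against concentration. Where counts decline while emission holds steady or climbs, accept the counts.
7. If the retained fluorescence readings cannot support an IC50, present them solely as percent inhibition.
8. Determine macrophage CC50 over the same 48 hours and calculate CC50/IC50, watching galangin and fisetin closely for host damage.

The 384-well readout will be adopted only for compounds and concentrations that pass steps 5 and 6. All other potency values will be taken from the slides.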